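Whatever a method cannot separate, it treats as one thing. Neuroscientists, for example, sort neural responses into clusters to ask how many variables a brain area encodes. Clusters for correlated variables probably merge, which helps explain why the best-scoring answer tends to be too small. An apparent individual may be a composite.

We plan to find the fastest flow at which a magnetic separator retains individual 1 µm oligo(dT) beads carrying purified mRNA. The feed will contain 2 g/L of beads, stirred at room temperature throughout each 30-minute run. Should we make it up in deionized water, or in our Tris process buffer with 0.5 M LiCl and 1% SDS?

The test attributes each particle's behaviour to one bead, so any composite will lend its properties to the individual.

| Neural analysis | Separator test |
|---|---|
| One variable | One bead |
| Merged cluster | Agglomerate |
| Too few variables | Fewer, larger particles |

Agglomerates are easier to catch, so they would make the flow limit look too generous. Unlike statistical merging, however, physical sticking can be prevented at the bench.

**What to remember:** salt screening predicts the wrong order here. Loaded beads reach roughly 3–6 µm within minutes in stirred water, but remain near 1.1 µm in the salt and SDS buffer, probably stabilized by the detergent.

**What to do:** choose the buffer. Probe-sonicate before each run (one minute, about 50 kW/m³), size the feed immediately and every five minutes, and sonicate again if it drifts.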